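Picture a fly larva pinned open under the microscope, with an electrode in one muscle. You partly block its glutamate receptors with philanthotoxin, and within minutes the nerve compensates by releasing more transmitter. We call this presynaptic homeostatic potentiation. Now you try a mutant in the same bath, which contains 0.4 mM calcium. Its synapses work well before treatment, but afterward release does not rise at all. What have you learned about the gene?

You have learned that it matters at 0.4 mM. A synapse can receive the instruction to compensate yet be unable to obey in low calcium, so even a total block may disappear at physiological levels. That holds even if you remove the gene from muscle alone.

So go to 1.5 mM, leaving magnesium alone, and record both genotypes with and without toxin. Use two-electrode voltage clamp, since big potentials add nonlinearly. Mean evoked amplitude over mean miniature amplitude gives quantal content, which should double relative to untreated siblings if miniatures halve. Look at baseline release again, too. If compensation returns, find the transition with intermediate concentrations.

Then ask when calcium matters. Apply toxin at 0.3 mM, change to 1.5 mM and record at once, before fresh induction can occur. Full compensation suggests that induction worked and expression was the problem. Confirm this in a GluRIIA background, where induction happens during life.

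Will your mutant recover? We know of recovery in one pathway, by an unknown mechanism, and other mutants fail at both concentrations. You have to test it.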